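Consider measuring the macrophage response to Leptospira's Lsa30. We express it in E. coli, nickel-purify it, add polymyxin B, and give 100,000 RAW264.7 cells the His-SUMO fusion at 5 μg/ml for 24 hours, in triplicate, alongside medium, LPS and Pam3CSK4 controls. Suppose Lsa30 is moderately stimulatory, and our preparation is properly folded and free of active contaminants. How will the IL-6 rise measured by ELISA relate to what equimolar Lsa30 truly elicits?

The IL-6 rise we measure should be close to what equimolar Lsa30 elicits, within ordinary well-to-well and ELISA variation.

We might wonder whether the His-SUMO tag adds a response of its own, since it stays on the protein. To distort the result, it would have to stimulate macrophages about as strongly as a moderately active bacterial protein, or cover the surface that they recognise. SUMO is a small, compact, soluble domain with no established role as an innate immune agonist, and we are supplying it at only about 0.1 μM. Joined at one end of a properly folded protein, it is also unlikely to hide much of Lsa30. With active contaminants absent, we have no reason to expect an appreciable shift in either direction.

Taking roughly 30 kDa for Lsa30 and 12 kDa for the tag, our dose corresponds to about 3.5 μg/ml of untagged protein. We therefore subtract the medium value, use LPS and Pam3CSK4 to confirm that the cells respond, and read the remaining IL-6 as the response to that dose of Lsa30.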